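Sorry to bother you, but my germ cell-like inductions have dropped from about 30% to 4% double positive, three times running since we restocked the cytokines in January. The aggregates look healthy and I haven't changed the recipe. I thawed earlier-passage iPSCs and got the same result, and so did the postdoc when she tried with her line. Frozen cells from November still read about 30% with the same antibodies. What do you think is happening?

The new BMP4 is the likeliest culprit. It drives germ cell specification, and aggregates can look perfectly healthy with too little of it. Your checks already argue well against the cells, your hands and the staining.

I'd consider three causes, in this order:

1. The BMP4 is weak or was prepared differently. Compare the old and new product, lot, activity and vial size, and recheck the stock calculation. Many preparations need 4 mM HCl with carrier protein to dissolve and stay in solution. Make up a fresh vial according to its datasheet and freeze single-use aliquots at minus 80.
2. The activin A is weak, if you use a mesoderm-like pre-induction. Cells then reach the BMP step without being competent to respond. Replace it, and check EOMES and TBXT at the end of pre-induction. Check CHIR too if that was restocked.
3. The SCF, LIF or EGF is at fault. These mainly support survival and expansion, so they fit less well. Confirm that the LIF is human, because mouse LIF doesn't work on human cells.

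The quickest test is one plate from a single cell suspension. Compare January BMP4 at one, two and four times your usual dose (typically 200 ng/ml) with a freshly prepared vial and a known good lot, borrowed if necessary. Include a no-BMP4 control and a condition with all the cytokines from a working source. If you pre-induce, run old or borrowed activin alongside the new beforehand. Read by flow on day 4 or your usual day, with November cells as the staining control.

Rescue by good BMP4 or a higher dose settles it. If only the complete set works, swap the other cytokines individually. If nothing works, look at whatever else changed around January, particularly the serum replacement lot and basal medium.

If the lot proves weak, send the supplier your comparison and request a replacement. Once you find a good one, reserve plenty, and test its successor before it runs out.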